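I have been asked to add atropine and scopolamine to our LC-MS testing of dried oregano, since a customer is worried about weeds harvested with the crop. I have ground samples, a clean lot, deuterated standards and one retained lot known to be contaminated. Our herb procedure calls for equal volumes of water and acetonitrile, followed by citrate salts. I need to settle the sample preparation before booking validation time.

Where will these compounds be when the layers separate? Both are bases, with a neutral fraction of 1/(1 + 10^(pKa − pH)). Even scopolamine, the weaker at about pKa 7.6, is less than 1% neutral at pH 5.5. By wetting the oregano, I would create a layer that could hold my analytes, and then throw it away. That probably explains why water costs so much signal in spiked tea.

So my starting point is 2.5 g of dry herb in 20 mL of acetonitrile, shaken for 30 minutes before any salts go in.

The evidence is slim, and oregano may behave differently. I will run a wetted version with the same acetonitrile volume and keep water only if it earns its place. For each version, I will divide the raw area of a pre-extraction spike by that of a post-extraction spike, because deuterated correction would conceal losses.

Spikes also sit conveniently on the surface. I will check the contaminated lot against acidified aqueous methanol to see whether I am reaching alkaloids inside plant tissue.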